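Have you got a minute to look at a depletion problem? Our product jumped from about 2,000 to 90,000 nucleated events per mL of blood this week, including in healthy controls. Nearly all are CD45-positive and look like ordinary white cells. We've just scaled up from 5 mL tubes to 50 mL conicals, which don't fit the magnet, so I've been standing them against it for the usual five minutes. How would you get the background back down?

It's almost certainly the magnet. Its pull falls steeply with distance, so bead-coated white cells across most of a 50 mL conical never get captured. Split the sample into 5 mL tubes that fit, separate for the usual five minutes, then transfer the supernatant to fresh tubes for a second pass. Pipette it off with the tubes still in the magnet.

To confirm, put some leftover product in a small tube on the magnet and recount, checking for attached beads if yours are large enough to see.

- If the count falls sharply, capture was the problem, and you may be able to rescue any fresh product the same way.
- If it stays high and cells carry few beads, check that beads and antibody were scaled with cell number. Restore the original concentrations and mixing, since a conical may mix poorly.
- If the original 5 mL protocol also fails, try fresh beads and antibody.

For routine large volumes, buy a magnet designed for 50 mL tubes and start with about ten minutes. Compare it with the small tubes using one spiked healthy sample, looking for about 2,000 events per mL and unchanged tumor cell recovery. Flag this week's patient results, since the extra background could have hidden rare cells.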